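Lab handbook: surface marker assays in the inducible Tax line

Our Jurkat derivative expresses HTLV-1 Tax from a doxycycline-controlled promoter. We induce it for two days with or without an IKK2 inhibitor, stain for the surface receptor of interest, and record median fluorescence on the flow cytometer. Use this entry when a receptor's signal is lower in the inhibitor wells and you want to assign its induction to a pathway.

Most people would first confirm with dominant-negative IκBα. However, either blockade can destabilize Tax in T cells, whatever promoter drives it.

1. Blot for Tax from the cultures you stain, because equal doxycycline or mRNA does not guarantee equal protein. Findings differ between labs, so check ours.
2. If Tax drops, reduce doxycycline in uninhibited wells until the protein matches. This shows what Tax loss alone does.
3. Credit NF-κB with a downstream role only if inhibited cells show clearly less induction than these matched wells, since Tax abundance cannot explain that gap.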